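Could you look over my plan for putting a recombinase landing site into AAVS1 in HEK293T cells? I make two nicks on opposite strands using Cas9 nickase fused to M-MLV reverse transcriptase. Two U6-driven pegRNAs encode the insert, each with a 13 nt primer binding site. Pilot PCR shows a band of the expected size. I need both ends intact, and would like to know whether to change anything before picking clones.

Keep your 13 nt binding sites and sequence an amplicon spanning the insert, scoring indels at both ends. If enough alleles are exact, pick clones and confirm each one.

Short sites become an accuracy concern when LINE-1 ORF2p copies a polyadenylated RNA. That enzyme favors poly(A) and tolerates mismatched primers, so it can apparently start on the tail and spoil the first-strand junction. Sites near 30 nt help there. You are copying ordinary pegRNAs with M-MLV reverse transcriptase, so that cause is absent and standard prime editing lengths are appropriate.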